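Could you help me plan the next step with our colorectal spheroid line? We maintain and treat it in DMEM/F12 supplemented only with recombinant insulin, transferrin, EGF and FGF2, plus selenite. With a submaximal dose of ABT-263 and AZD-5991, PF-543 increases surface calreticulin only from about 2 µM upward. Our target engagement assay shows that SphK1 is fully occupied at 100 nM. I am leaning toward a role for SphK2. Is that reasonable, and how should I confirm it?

Yes, that is a reasonable working hypothesis. A micromolar requirement can mislead when cells are treated in ordinary serum, because serum provides sphingosine-1-phosphate (S1P) and may cover for inhibited SphK1. Such cultures need testing in delipidated serum. Your recipe contains no serum or other source of S1P, so keep your medium and read the dose response as usual.

Because 100 nM occupies SphK1 without changing calreticulin, inhibiting that isoform alone appears insufficient here. Your response starts about where PF-543 begins engaging SphK2. That leaves SphK2 alone, both kinases together, or an off-target action.

To separate these, deplete SphK1, SphK2 and both, include a nontargeting control, and verify the depletion. Give each population the same mimetic treatment with vehicle, 100 nM or 2.5 µM PF-543. Divide each inhibitor signal by its mimetics-only signal, and compare the mimetics-only signals across populations too.

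If SphK2 loss reproduces the enhancement and leaves little for the drug to add, assign it to SphK2. If SphK1 must also be depleted or inhibited, both contribute. Enhancement that persists with both enzymes gone suggests another target. Avoid micromolar ABC294640 as a tiebreaker, since it also engages SphK1.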